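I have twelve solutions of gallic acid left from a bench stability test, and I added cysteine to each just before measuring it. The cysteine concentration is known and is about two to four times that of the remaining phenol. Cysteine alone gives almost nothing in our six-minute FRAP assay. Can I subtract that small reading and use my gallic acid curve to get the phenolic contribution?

No, your answers could be about double the truth. Even twofold thiol can inflate FRAP that much, or nearly fivefold with some phenols, and a correction based on simple recycling tends to fall short. Remove this bias by treating fresh aliquots with mercury(II) acetate, at 2.5 moles per mole of cysteine, before adding reagent. Mercury is highly toxic and needs hazardous-waste disposal. Few pairs have been characterized, so verify that your blank stays unchanged and a masked standard mixture reads within about 10% of gallic acid alone. For an additive total, use CUPRAC.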